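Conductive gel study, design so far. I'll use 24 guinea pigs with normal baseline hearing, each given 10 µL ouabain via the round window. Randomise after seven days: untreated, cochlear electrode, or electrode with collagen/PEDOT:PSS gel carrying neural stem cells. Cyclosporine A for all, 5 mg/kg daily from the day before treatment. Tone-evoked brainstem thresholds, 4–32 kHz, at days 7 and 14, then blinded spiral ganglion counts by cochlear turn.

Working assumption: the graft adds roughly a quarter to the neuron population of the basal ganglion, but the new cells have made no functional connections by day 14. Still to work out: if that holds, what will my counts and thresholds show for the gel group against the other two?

Let's draw the two readouts separately. A ganglion count registers cell bodies, whether or not they are connected. A tone-evoked brainstem response needs hair cells driving neurons that fire together and reach the brainstem. Under your assumption, we add cells to the count without adding any to that pathway. The gel's conductivity cannot replace the missing synapses.

Now we ask whether surgery could obscure this. Insertion can injure the basal turn, but the electrode-only group shares that injury. To cancel a 25% addition, the gel itself would have to kill roughly a fifth to a quarter of the basal neurons within a week or two. That is unlikely with careful delivery, since the cell bodies lie within bone and secondary degeneration generally takes weeks. Some extra high-frequency threshold loss in both implanted groups is more plausible.

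We also need to consider the starting lesion. Ouabain's selectivity for neurons is less dependable in guinea pigs than in gerbils, and hair cells may suffer too. That could leave thresholds near the equipment's limit and would matter for later recovery, so otoacoustic emissions or hair cell histology would be useful. It applies to all three arms, however, and unconnected cells restore no hearing in either case.

So we expect the gel group to have roughly 1.25 times the basal neuron count of either control, with little difference in the middle and apical turns. Thresholds should remain elevated across 4–32 kHz at days 7 and 14, with the gel group about the same as electrode alone, and both similar to or slightly worse than untreated animals. More neurons without better hearing is just what your assumption predicts. To attribute the extra neurons to the graft rather than to better host survival, we would need a donor-cell label.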